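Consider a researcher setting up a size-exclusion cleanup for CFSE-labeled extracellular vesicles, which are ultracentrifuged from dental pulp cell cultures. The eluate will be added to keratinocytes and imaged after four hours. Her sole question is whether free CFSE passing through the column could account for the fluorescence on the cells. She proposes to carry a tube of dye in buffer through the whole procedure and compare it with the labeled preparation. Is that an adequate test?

A control should be chosen for the question it answers. Difficulty arises when a sample briefly treated with detergent is assumed to be a vesicle-free blank. Ultracentrifuged 231-Br breast cancer vesicles given 1% Triton X-100 for five minutes before CFSE labeling and size exclusion still produce puncta on cells, without a clear fall in fluorescence. Material from other sources could do so too, and a blank of that kind needs verification.

Here the question concerns free dye alone. The dye-only tube measures carryover directly and does not depend on lysing anything, so the proposed test is the right one.

1. Prepare two tubes of equal volume, one containing the vesicle preparation and the other containing only its suspension buffer.

2. Add the same amount of CFSE from the same stock to each. Match the incubation time, temperature and any quenching step.

3. Pass the samples over separate, equivalent columns, so that labeled material from one cannot contaminate the other. Collect the same fractions and apply any concentration step to both.

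4. Add equal eluate volumes to replicate keratinocyte wells. Give further wells plain buffer to establish autofluorescence.

5. After four hours, wash all wells alike and image them with fixed illumination and detector settings, avoiding saturation.

6. Measure fluorescence per cell by the same rule throughout. Dye-only minus buffer estimates the contribution of carryover, while labeled preparation minus buffer gives the total signal to be explained.

If the dye-only wells approach the labeled preparation, carryover could explain much of the fluorescence, and the cleanup should be improved. If they stay near buffer while the labeled preparation is clearly brighter, free dye passing through the column does not explain it. Identifying the labeled material would be a separate experiment. For the question she has posed, the researcher should run the dye-only comparison as planned.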